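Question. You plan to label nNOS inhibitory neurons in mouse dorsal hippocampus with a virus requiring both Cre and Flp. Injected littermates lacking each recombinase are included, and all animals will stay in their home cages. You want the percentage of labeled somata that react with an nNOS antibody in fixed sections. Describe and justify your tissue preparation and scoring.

Model answer. Recombinase-independent expression is the usual fear, but the littermates already test for it. What remains untested is whether a single probe can find its target once the sample has been stabilized. Holding molecules tightly together can bury the surfaces that probes need, so that present material is scored as missing. Thus some antibody fragments fail to bind closed, stabilized HIV envelope assemblies, probably because neighboring subunits are in the way, although they can bind a more open version.

In brain sections the stabilizer is paraformaldehyde (PFA), which probably masks nNOS epitopes. The size of the loss has to be learned from experience, and the evidence is limited, but expect routine 4% PFA to miss about half the somata detectable after light fixation. Correctly labeled cells would be called off-target.

I would therefore lower both concentration and duration, using 1% PFA in 0.1 M phosphate buffer, pH 7.4, with no 4% perfusion. I would pilot immersion for one, two and four hours at 4°C, select the shortest that preserves morphology and reporter, and stain 4% tissue alongside. After prompt washing, I would embed the soft blocks in agarose and cut 50 µm sections. Pyramidal cells stain under these conditions and cannot be negative controls. For each mouse, I would report double-positive somata over all labeled somata as a lower bound, noting cells stained only in their processes.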